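A poor lipid A yield might suggest that a bacterial strain has little to give. Yet the mild acid that releases this lipid from other strains' surface molecules may simply have failed to cleave it, possibly because the adjoining sugars differ.

Likewise, baseless DNA sites carrying a peptide look resistant to the repair enzyme APE1 in the buffer used for ordinary sites. With less magnesium and slight acidity, they are slowly cut, for reasons unknown. Both recipes suit only some of their subjects.

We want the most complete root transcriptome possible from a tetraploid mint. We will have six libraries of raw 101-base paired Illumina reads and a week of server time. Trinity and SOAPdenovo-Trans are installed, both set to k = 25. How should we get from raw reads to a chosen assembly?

Two different tools invite one common preparation, which could conceal what either can do.

- The acid or buffer corresponds to read trimming.
- The easy substrate corresponds to Trinity, which gains slightly from light trimming.
- The apparently resistant substrate corresponds to SOAPdenovo-Trans, which can lose half its recovery of conserved BUSCO genes on those reads at k = 25, and be wrongly dismissed.

Match the trimming to the assembler. After Rcorrector, trim lightly for Trinity. For SOAPdenovo-Trans, clip adapters in Trimmomatic and apply SLIDINGWINDOW:4:15 and MINLEN:30, although nearly a quarter of the reads may go. Also run it at k = 21 and with multiple k-mers, where it can reach or pass Trinity, and choose by BUSCO recovery, open reading frames and reads mapping back.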